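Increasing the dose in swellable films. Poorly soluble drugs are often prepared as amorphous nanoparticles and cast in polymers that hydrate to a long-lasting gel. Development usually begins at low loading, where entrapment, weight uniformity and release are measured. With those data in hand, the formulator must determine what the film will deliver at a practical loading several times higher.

More drug in the film can mean less drug out of it. Square-root scaling predicts a rising released mass, and a supposedly conservative estimate holds that mass constant, but both can be severalfold too high. The likely reason is that dissolved drug accumulates within the gel until it precipitates. Good entrapment and uniform weight give no warning.

Screen at the intended loading from the outset, keeping a low-loading control. Measure complete disintegration time and express each release curve as both a percentage and a mass per area. When the curve flattens early or the mass drops, exclude saturation of the medium by comparing dose per volume with solubility. Then examine the residue by drug assay and X-ray diffraction.

The first remedy is a faster-disintegrating matrix. Moving from hydroxypropyl methylcellulose to hydroxypropyl or pregelatinized starch can lift release from a few percent to over half the payload. Expect little from a different plasticizer or from additives optimized at low loading.

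Support for this guidance is limited and in vitro, so locate any collapse using intermediate loadings.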